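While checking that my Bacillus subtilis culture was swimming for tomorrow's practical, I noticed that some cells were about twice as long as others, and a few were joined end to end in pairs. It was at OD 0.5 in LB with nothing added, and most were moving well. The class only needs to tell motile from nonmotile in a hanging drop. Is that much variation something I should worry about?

No, that's just what healthy B. subtilis looks like at OD 0.5 in LB. Cells double in length before dividing, so a growing culture naturally spans about a twofold range, and the pairs are daughters that haven't separated yet. You may also see some longer, nonmotile chains, which are normal too. With most cells swimming well, it's ideal for your practical.

To get the same result tomorrow:

1. Start an overnight culture today, then dilute it about 1:100 into warm LB two and a half to three hours before class. Shake at 37°C, or repeat today's conditions, aiming for an OD of roughly 0.5 to 1.
2. Keep it shaking until needed and have students make small, fresh drops, because B. subtilis slows quickly when short of oxygen.
3. Have them focus on the edge of the drop at low power, then switch to 40x with the condenser iris partly closed for contrast.
4. Provide a nonmotile comparison, such as Micrococcus luteus, if you have one. Swimmers travel in different directions, whereas nonmotile cells jiggle in place or all drift the same way.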